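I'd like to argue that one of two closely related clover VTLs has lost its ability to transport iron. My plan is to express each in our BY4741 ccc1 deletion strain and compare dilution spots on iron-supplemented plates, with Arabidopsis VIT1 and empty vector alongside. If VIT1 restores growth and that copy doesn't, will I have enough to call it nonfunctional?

The usual reasoning takes a negative beside a working VIT1 control as inactivity, but that would also condemn Medicago VTL4 and VTL8. Neither rescues BY4741 Δccc1, while both partially rescue the W303-derived DY150 mutant. My negative would therefore be inconclusive.

I need DY150 Δccc1 before making this argument. I'll run both backgrounds together, adding VTL4 as a control, on FeSO4 doses spanning zero, 5 mM and higher. Any reproducible gain over empty vector on iron counts as rescue. If my copy still fails where VTL4 works, I'll examine its expression and localisation.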